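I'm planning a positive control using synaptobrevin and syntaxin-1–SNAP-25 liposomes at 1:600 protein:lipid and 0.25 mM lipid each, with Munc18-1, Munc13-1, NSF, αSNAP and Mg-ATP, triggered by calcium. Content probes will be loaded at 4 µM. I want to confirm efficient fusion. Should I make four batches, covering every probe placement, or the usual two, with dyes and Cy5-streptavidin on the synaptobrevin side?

Using one placement does raise a question, since repeats cannot reveal the influence of a choice they all share. That matters when the alternative would give a different answer. With synaptotagmin-1 C2AB as the stimulant, it can: lipid and content signals may drop sharply when the probes trade sides, so that reaction needs both orientations.

Your reaction, though, uses Munc18-1, Munc13-1, NSF and αSNAP. This efficient combination gives nearly the same signals either way round, so reversal would add little to your control. Make the usual two batches, with biotin-phycoerythrin in the partner liposomes. Include 5 µM external streptavidin, omit it for the content signal's detergent calibration, and record both readouts.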